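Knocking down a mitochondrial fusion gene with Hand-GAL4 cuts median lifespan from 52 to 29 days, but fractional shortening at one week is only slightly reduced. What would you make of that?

I would suspect that much of the early death comes from outside the heart muscle. Hand-GAL4 is also active in the wing hearts, pericardial nephrocytes and, depending on the line, gut visceral muscle and the larval lymph gland. Flies tolerate quite poor cardiac function, so a small drop in shortening is unlikely to explain a 44% loss of lifespan.

Look at the wings first. Knockdown in the wing hearts may leave them blistered or torn, which probably traps flies in the food. If they are damaged, clip both wings from all flies, controls included, on the day of eclosion, and see how much the gap shrinks against winged groups run alongside.

The next possibility is that one week is too early, since mitochondrial damage accumulates. Film at three and four weeks, remembering that the oldest flies are selected survivors. Measure both diameters, heart period and pauses, because shortening can miss dilation and arrhythmia. Marked deterioration before the deaths begin would support a cardiac cause.

The quickest way to separate the tissues is to repeat the survival with tinCΔ4-GAL4 for cardiomyocytes (it spares the wings) and Dot-GAL4 for nephrocytes, using about 100 flies per sex and genotype. Check for fragmented mitochondria with mito-GFP, since a weaker driver could give a false negative. If neither reproduces the effect and the wings don't explain it, look at the gut.

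Background or off-target effects could also contribute, so include a second, non-overlapping hairpin, the hairpin without driver, and the driver crossed to a matched control RNAi. If the effect holds, adult-only knockdown with tub-GAL80ts (rear at 18 °C, then shift to 29 °C) will show whether it depends on developmental damage.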